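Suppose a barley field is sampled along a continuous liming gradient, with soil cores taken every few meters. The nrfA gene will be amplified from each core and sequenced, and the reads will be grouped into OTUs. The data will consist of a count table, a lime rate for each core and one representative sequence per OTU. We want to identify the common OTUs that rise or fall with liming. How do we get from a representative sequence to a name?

Begin with how a name is produced. The Wang classifier breaks a sequence into short words and finds the reference group that best fits them. It repeats this with random subsets of the words and keeps a rank only if enough repeats agree. A name therefore depends on both the reference sequences and the labels that group them.

Either input could fail. With no close reference, the repeats may scatter among distant groups. If one taxon occupies several nrfA clades, its label may pool dissimilar genes. Which of these matters in soil is unsettled, but the outcome is known: FunGene's plain lineages leave many abundant, treatment-responsive OTUs at Bacteria, while a clade-labeled database leaves far fewer unclassified. That is known from one agricultural soil setting, and it is the thing to expect along this gradient.

The procedure follows from covering both possibilities.

1. To supply close relatives, collect nrfA references with established clade assignments, along with environmental clones inside those clades, especially from soil. Pad their missing ranks.
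2. To keep gene groups apart, write each lineage as `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. The label is meant to describe the gene, so take it from the sequence's assignment and never from the organism's name.
3. Classify the representatives in mothur's classify.seqs with `method=wang` and `cutoff=50`. The number is the percentage of repeats that must agree, which is a different quantity from sequence identity. It is workable, though not shown to be optimal.
4. Read off each OTU's clade and deepest supported taxon. A clone has no identified owner, so an OTU matching only clones gets only a clade. Some OTUs will stay unclassified.

Nothing in this reasoning proves that the added names are more accurate, and broad trends should look similar with either database. Since the aim is to identify the lime responders, build the clade-labeled set before classifying.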